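Feeding legumes nitrate is meant to reveal how strongly it represses the genes for leghemoglobin, the oxygen carrier of root nodules. But routine nutrient solution often contains a little nitrate already. Controls are then partly repressed, and the measured effect is too small.

Similarly, adding the iron-scavenging pigment pyoverdine to *Pseudomonas putida* tests whether it stimulates its own production. With ferric chloride in neutral phosphate medium, untreated cells already make plenty, hiding the stimulation. Both controls have received a version of the treatment.

**Exercise**

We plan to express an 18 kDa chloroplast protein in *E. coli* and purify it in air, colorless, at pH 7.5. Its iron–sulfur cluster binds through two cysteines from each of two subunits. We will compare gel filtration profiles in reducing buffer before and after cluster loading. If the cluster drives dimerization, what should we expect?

**Solution**

The starting sample counts as untreated only because we added nothing. If its surroundings supply an equivalent, our addition has little left to do. Like the nutrient solution, the bacteria and buffers could provide one: a colorless metal, such as zinc, that bridges the cysteines. We might therefore see a dimer twice and wrongly conclude that pairing precedes loading.

A cluster-free scaffold can purify entirely as a dimer, apparently for this reason, so check before assigning this protein's unloaded (apo) state. Incubate it overnight at room temperature in 100 mM dipicolinic acid and 25 mM MOPS, pH 7.0, and size it beside untreated protein. Also test a folded mutant with the bridging cysteines changed to alanine. Remove the chelator and add cluster anaerobically. If the cluster drives pairing, stripped monomers should form colored dimers while the mutant stays monomeric.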